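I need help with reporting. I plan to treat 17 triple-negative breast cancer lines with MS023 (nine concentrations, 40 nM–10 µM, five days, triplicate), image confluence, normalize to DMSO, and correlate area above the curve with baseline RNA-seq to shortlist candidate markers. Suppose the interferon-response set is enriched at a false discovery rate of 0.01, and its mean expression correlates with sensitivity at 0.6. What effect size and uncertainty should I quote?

The correlation is your effect size, while the false discovery rate describes the evidence for enrichment. Assuming a Pearson correlation, the 17 lines give a Fisher-transformed value of 0.69 with a standard error of 1/√14, or 0.27. Replicate wells don't increase that sample size.

Faster-dividing lines can look more sensitive in a five-day assay. To explain this association entirely, though, growth rate would need to correlate at roughly 0.8 with both sensitivity and interferon expression. That is a demanding condition, since baseline interferon signalling varies for many reasons and often restrains proliferation. It doesn't alter the association you should report for a marker shortlist.

Because the set was selected from these same data, label the estimate exploratory and potentially optimistic. I would write: “Baseline interferon-response expression correlated with MS023 sensitivity across 17 lines (r = 0.60, approximate 95% confidence interval 0.17–0.84, unadjusted for selection; gene-set enrichment FDR = 0.01), identifying it as a candidate marker.”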